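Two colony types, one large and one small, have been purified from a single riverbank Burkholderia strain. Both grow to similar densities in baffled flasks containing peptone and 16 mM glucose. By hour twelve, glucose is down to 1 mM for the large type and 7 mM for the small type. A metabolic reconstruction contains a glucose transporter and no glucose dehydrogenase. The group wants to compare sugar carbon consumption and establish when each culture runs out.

**1. What do the present readings establish?**

They establish glucose losses of 15 and 9 mM. Multiplying by six gives 90 and 54 mmol of carbon per liter, but these are only upper bounds, and actual consumption could be near zero. Burkholderia can convert glucose into extracellular gluconate, which keeps all six carbons and escapes the glucose assay. This happens even without an annotated glucose dehydrogenase. Depending on colony type, about a third to nearly all of the sugar may wait in this form while cells grow on amino acids.

**2. How should the group determine consumption and exhaustion?**

They should save uninoculated medium and collect cell-free samples from replicate flasks from early growth through stationary phase. Sampling should be closest around glucose depletion, because the types may reach their gluconate peaks at different times.

In each sample, they should quantify glucose and gluconate by separate enzymatic assays or by proton NMR with an internal standard, and check for 2-ketogluconate. With concentrations in mM, they then calculate:

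S = glucose + gluconate + 2-ketogluconate

Sugar carbon consumed = 6 × [S(0) − S(t)] mmol/L

Next they should plot each compound and S against growth. Consumption becomes detectable when S falls beyond replicate variation, and exhaustion comes when S nears zero. Last, they should check that biomass is plausible given all the carbon removed, including that from peptone, allowing for respiration and secreted products.

**3. Could this change which type ranks first?**

Yes. Suppose the large type had 13 mM gluconate and the small type had 5 mM, with no 2-ketogluconate. Their pools would be 14 and 12 mM, giving consumption of 12 and 24 mmol of carbon per liter and reversing the order. Evidence on the extent of conversion is too limited to supply a correction factor, so each type needs measuring. Only if oxidation products stay negligible throughout growth can glucose loss stand in for uptake.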